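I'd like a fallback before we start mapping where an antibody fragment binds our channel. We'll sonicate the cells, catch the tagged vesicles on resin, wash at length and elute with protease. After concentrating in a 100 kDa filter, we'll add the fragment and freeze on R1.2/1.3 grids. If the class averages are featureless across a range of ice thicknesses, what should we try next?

Look at what your last cleanup can actually remove. A filter only discards things that pass through it, and enriches everything else together. Retained material needn't be visible to matter, since a crowd of small objects probably makes the background noisy. Cell proteins and debris from your resin could be doing that around the vesicles. You might then blame the antibody or a mobile epitope, and abandon a perfectly good reagent.

I'd try size exclusion next. Affinity-purified vesicles can image badly despite long washes, and their void peak can give much better contrast and distribution. That rests on experience with one channel, so keep some unfractionated eluate for comparison.

Load 0.5 ml, cleared for 2 minutes at 10,000g, onto a Superose 6 Increase 10/300. Collect the void near 8.5–9 ml, concentrate to about 30 µl, add your fragment and freeze promptly. Don't dismiss the step if the trace shows little except that peak, because scattering exaggerates vesicle absorbance. Judge it by micrographs at matched vesicle concentration and ice thickness, where a benefit should appear as clearer particles and classes.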